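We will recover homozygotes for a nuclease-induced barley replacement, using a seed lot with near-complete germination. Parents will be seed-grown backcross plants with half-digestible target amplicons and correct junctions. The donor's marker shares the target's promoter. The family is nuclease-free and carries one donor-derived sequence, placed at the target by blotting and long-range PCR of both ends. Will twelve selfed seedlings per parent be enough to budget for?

Poor germination often spoils such budgets, but it shouldn't with this seed.

The calculation assumes that a band pattern identifies a heterozygote, and patterns mislead when something else can generate them. Among primary transformants, this one often comes from recombined donor inserted elsewhere or from changes outside the germline, which is why fully resistant plants are preferred there.

Those mimics need a stray donor copy or a genetically mixed plant. This family's only copy is at the target, and each parent grows from one fertilised egg with no nuclease to alter it. The pattern therefore means what it appears to mean.

I support using the half-digestible parents as proposed. A quarter of their offspring should be replacement homozygotes, so twelve seedlings give a 97% chance of at least one per parent.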